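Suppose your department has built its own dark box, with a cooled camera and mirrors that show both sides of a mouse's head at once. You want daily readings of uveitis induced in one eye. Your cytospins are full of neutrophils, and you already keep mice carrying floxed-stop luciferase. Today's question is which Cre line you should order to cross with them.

Order LysM-Cre, although it marks myeloid cells generally. The more selective S100A8-Cre can leave a neutrophil-filled eye indistinguishable from its partner in a live mouse. Whatever camera you use, the eye must stand out against surrounding tissue, whose glow is strong and changes daily. So judge your driver in the intact animal. At each session, subtract the healthy eye's flux from the diseased eye's, then divide by flux from the head fur. This advice rests on limited evidence, so first check in a few mice that the score beats baseline and sham values.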